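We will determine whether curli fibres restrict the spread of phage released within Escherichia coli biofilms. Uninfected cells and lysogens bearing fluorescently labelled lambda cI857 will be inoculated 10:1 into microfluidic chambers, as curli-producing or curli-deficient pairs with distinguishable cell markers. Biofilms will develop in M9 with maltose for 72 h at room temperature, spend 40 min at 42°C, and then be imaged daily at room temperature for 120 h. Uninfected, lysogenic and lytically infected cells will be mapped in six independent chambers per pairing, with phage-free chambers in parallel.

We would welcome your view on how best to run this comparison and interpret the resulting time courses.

The heat pulse does more than inactivate the repressor, since it also interrupts curli synthesis and can release bubbles. However, 40 minutes is brief against 72 hours of deposition, and assembled curli easily withstands 42°C, so the matrix contrast should survive. Degas the medium and give the phage-free chambers the same pulse, which will reveal any heat-driven detachment.

Flow can remove curli-deficient cells more readily, imitating killing. Those same controls will size that loss, and scoring new infections will be more informative than scoring lost biomass.

Your labels also need careful reading. A capsid fusion reveals virions and lytic cells but is silent in lysogens, while a cell marker records ancestry. Because cI857 permits fresh lysogeny at room temperature, counting new lysogens requires a constitutive prophage reporter or an endpoint test.

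I would run the comparison essentially as planned, adding images just before heating and over the following several hours, since daily imaging will miss the first bursts. Normalize secondary infections to the number of lysogens actually induced, and measure their distance from those sources at comparable depths. If curli restricts spread, infections should stay near the original lysogen clusters in curli-producing biofilms and extend farther through curli-deficient ones.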